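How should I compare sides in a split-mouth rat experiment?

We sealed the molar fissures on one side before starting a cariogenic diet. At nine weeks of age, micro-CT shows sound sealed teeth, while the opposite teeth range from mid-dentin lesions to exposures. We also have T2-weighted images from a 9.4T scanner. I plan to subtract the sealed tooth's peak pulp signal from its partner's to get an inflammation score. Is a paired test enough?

Pairing is fine, but that score could rank your sickest teeth lowest. The sound side will already have bright horns. Under unexposed lesions, inflammation tends to widen the bright area while leaving the peak similar, giving differences near zero. Around exposures, severely inflamed pulp turns dark, so a local difference can be negative.

Compare extent instead. Group pairs by micro-CT depth, use the sealed teeth to establish normal horn appearance, and inspect successive slices for coronal spread. Count dark zones at exposures separately as suspected severe disease. A bright horn alone cannot rule early pulpitis in or out.

For a paired number in unexposed teeth, try dividing the coronal pulp voxels above a threshold by all coronal pulp voxels. Normalize to same-slice deep masseter, check its stability with T2 maps, and set the threshold from sound teeth.

That fraction still needs validation, and the patterns rest on limited 7T evidence. On your scanner, test sound teeth that played no part in setting the threshold, and check matched sections for CD43 and CD68.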